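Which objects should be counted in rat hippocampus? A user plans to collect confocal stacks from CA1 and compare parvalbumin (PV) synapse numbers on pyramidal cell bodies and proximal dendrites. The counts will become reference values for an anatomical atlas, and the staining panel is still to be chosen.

Most people would start with PV–gephyrin pairs. In mouse barrel cortex array tomography, that misses proportionally more somatic than dendritic synapses, but rat confocal images need their own check. Stain PV, VGAT, gephyrin and GABA-A receptor α1. Blind to the last two, choose about 100 PV/VGAT contacts per compartment, then score each marker's absences, using shifted channels to gauge chance. If gephyrin coverage differs, try α1 apposition first, starting with a 3D edge-to-edge gap below 0.15 µm. Publish total and receptor-confirmed contacts with each marker's coverage.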